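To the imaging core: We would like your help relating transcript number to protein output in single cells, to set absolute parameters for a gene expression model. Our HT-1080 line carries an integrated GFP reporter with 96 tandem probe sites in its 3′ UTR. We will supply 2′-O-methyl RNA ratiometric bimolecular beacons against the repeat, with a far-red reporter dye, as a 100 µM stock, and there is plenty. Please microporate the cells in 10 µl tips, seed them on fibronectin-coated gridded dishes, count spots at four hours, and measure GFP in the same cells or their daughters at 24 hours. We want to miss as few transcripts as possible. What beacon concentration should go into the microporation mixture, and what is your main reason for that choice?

With plenty of stock and a wish to catch every transcript, it is tempting to load heavily. Let us first estimate how much beacon a cell needs.

A cell of two picolitres contains about 1.2 million molecules at an internal concentration of 1 µM. Even five hundred transcripts offer only 48,000 sites. Delivery will be incomplete, but a mixture near 1 µM should supply a comparable number or an excess. Moreover, a spot does not need all 96 sites filled to be visible. Once it clears the background, extra beacon cannot make it count twice, while imperfectly quenched free probe keeps raising that background.

Several other worries seem minor. The 2′-O-methyl backbone resists nucleases and does not recruit RNase H. Far-red emission is easily separated from GFP. Four hours should allow hybridisation and attachment, and division can be handled by following the daughters and summing their fluorescence.

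The harder issue comes from the purpose of the experiment. Your model is meant to describe ordinary transcripts, but the GFP you measure will come partly from transcripts carrying dozens of stable duplexes and dyes for many hours. Binding in the 3′ UTR leaves the coding region clear, so it may be harmless. Still, heavy occupancy could change RNA lifetime or translation, and that would go straight into your absolute parameters while the images looked excellent. Existing GFP could partly conceal such a change, because the protein turns over slowly.

Very low loading is no refuge either, since missed transcripts would inflate the apparent protein output per message. We want enough for detection with little surplus.

I would use 0.8 µM in the final mixture, which is 0.8 µl of a tenfold dilution of your stock per 10 µl. My main reason is that counts should already be near their plateau, so more beacon would chiefly add a risk of altering the expression being measured. Check the four-hour counts against single-molecule FISH for the GFP coding region in a sister dish, and compare 24-hour GFP with cells microporated without beacon. I am fairly confident of the range, and less sure of the exact optimum.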